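Why would more bacteria deliver less? Soak germinated gourd seeds for a day in Agrobacterium carrying a gene-silencing vector, and success climbs with density only briefly. At the density used for leaves it drops sharply, possibly because the seedlings are stressed or defend themselves.

Lung researchers face a related trade. They can drive adult organoids hard toward a gas-exchanging fate, withdrawing growth factors as well as inhibiting a kinase, but may then struggle to recover intact cells. No one knows why. What connects the cases is that maximum pressure needn't give maximum harvest.

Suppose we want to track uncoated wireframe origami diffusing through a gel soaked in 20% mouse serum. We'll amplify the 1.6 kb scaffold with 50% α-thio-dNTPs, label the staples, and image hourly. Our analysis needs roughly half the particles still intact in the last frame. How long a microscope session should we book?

Notice that the timetable rests on a setting chosen at the forceful end. Beyond an optimum, further drive spoils product, so expectations there run too high. Our thio share stands where bacterial density stood, and intact particles are our live cells. We would book too long a session and mistake drifting fragments for fast particles. Unlike the organoid workers, we have a single proportion to turn down.

Where to set it is a fact about this system. Survival peaks near 15–20%, with about half intact at ten hours, compared with a quarter unmodified. At 35% folding already suffers, and at 50% it is poor, although the polymerase carries on. Weaker pairing may be responsible, and surplus staples offer no visible rescue. So use 20%, or 40 µM thio in 200 µM of each nucleotide, verify folding by microscopy, and provisionally book ten hours, confirming survival in the gel by FRET.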